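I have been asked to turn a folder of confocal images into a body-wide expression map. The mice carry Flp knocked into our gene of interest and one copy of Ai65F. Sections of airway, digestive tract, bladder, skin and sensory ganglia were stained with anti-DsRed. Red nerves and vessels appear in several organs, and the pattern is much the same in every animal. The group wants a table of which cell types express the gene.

Before filling in any rows, I need Ai65F mice without the driver. This reporter can make tdTomato in tracheal, bladder and gut vessels without Flp. The protein is real and recurs across animals, so neither antibody staining nor consistency ties it to our gene.

I will image every organ on my list in those controls, matching reporter copies, staining and exposure, because one clean organ cannot clear another. Then I will compare genotypes by cell type and leave shared labeling off the map. Meanwhile, the visceral vessels count as probable background. The evidence for this leak is qualitative and from one laboratory, so if my control vessels are dark, I will pursue the signal as driver-dependent. Only then is developmental expression worth considering.

The empty rows need checking too, since a cross can report well in one tissue and miss most expressing cells in another. For each tissue, I will assay transcripts in both red and unlabeled cells. Sensitivity is the number of red, transcript-positive cells divided by all transcript-positive cells. Wherever it is low or unknown, my entry will read "not labeled" and expression will remain an open question.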